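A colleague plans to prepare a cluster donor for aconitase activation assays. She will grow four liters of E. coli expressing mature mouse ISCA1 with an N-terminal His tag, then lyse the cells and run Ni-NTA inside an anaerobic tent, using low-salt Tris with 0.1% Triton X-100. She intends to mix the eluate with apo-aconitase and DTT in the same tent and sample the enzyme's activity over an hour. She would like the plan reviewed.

An activation curve arises as cluster acquired by the donor in E. coli passes to aconitase, so it depends on recovering soluble, loaded donor. The tent puts that recovery at risk. This ISCA1 can precipitate during anaerobic purification, perhaps through a redox response of its cluster. Prepared in air, it retains almost one [2Fe–2S] cluster per dimer and activates aconitase.

She should sonicate at the bench in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. After clarifying at 4 °C, she should bind the protein to Ni-NTA equilibrated without DTT or PMSF and elute with 200 mM imidazole.

Not every lab obtains the same loading or transfer with ISCA1. She should therefore verify the 320 and 420 nm bands, look for nearly one iron and one sulfide per monomer, and run a pilot activation beside a donor-free control.

The assay can stay in the tent with its DTT, which supplies the reductant needed for aconitase's [4Fe–4S] cluster. I would approve the plan with the purification moved into air.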